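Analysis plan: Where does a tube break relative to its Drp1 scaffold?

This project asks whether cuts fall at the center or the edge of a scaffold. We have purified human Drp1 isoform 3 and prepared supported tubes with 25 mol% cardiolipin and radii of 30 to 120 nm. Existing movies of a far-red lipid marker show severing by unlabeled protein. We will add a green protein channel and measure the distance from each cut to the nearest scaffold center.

These distances are meaningful only if working scaffolds are visible. Severing by a mixture cannot establish that, because its unlabeled component can conceal an inactive probe. Each probe will therefore face two tests unmixed.

First, it must remain on tubes after a ten-minute incubation and a wash. Second, liposomes (25:75 cardiolipin:DOPC, 100 µM lipid) must accelerate its GTP hydrolysis, measured by malachite green with 1 µM protein and 1 mM GTP at 37 °C. A stimulated-to-basal ratio close to one means exclusion. Absolute rates will be compared with wild type.

We will screen monomeric EGFP at both ends, since both placements impair Drp1 and neither is agreed to be superior. BODIPY-FL iodoacetamide is our reserve, as it can maintain stimulation but risks aggregation. Standard Alexa 488 maleimide labeling is expected to all but erase stimulation. Reports conflict, so the experimenter must verify these expectations locally.

If it passes, the C-terminal fusion will be imaged with unlabeled Drp1 at 0.5 µM each. Its share will be reduced if the lipid channel shows less cutting than in radius-matched unlabeled controls.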